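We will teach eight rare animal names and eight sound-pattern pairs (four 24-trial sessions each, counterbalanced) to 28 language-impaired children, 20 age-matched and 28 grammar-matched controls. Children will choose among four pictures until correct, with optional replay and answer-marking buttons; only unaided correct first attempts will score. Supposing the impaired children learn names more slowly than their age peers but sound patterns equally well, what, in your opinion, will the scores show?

Let's follow one trial. A child hears a name or sound, chooses among four pictures and continues until correct. Guessing earns about 25%, and every trial ends with the right pairing. With 96 trials for eight items, we give each pairing about 12 teaching encounters, and first attempts track what has been retained.

Could the age-matched children gain extra teaching by pressing the answer-marking button more often? To distort the comparison, they would need to use it much more, and it would have to teach substantially better than finding the answer by elimination. But everyone reaches the same answer on every trial, and an aided trial earns nothing. Children who know the answer also have little reason to ask. We can tally button presses by group, but this is unlikely to create or conceal the difference.

We should also consider the limits of the scale. Age peers might master eight names by the last session, narrowing the final gap, but slower learning would still show in the earlier sessions. Sound patterns could give a misleading tie if everyone stayed at chance, although 12 corrected encounters per item should allow measurable learning.

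So we should expect the scores to reflect the supposed pattern. On names, the impaired children will improve more slowly and total fewer unaided correct first attempts than their age peers. On sound patterns, the two groups will improve along similar curves, giving a group-by-task interaction. The presumably younger grammar-matched children may well resemble the impaired group on names and trail them on sounds, though the supposition does not fix their position.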